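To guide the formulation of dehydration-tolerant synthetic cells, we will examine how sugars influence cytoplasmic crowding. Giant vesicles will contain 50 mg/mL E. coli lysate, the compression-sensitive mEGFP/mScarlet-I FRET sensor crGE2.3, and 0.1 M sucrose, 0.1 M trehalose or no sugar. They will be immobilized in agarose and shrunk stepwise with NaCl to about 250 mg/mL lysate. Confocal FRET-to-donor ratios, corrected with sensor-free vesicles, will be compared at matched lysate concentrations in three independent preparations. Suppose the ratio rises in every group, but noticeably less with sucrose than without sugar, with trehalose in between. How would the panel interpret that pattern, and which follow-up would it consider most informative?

Let's put the concentrations up first. Fivefold shrinkage takes either sugar to about 0.5 M. Because we compare at matched lysate concentrations, the smaller rise cannot simply reflect sugar-filled vesicles shrinking less.

Could sucrose be acting directly on the sensor? Sugars tend to be excluded from protein surfaces and favour compact states, which would raise FRET, the opposite of what we see. They also raise the refractive index, by roughly 2% here, which could trim the ratio by a few percent. That matters if our gap is tiny, but the two sugars are optically almost identical, so it would not explain their ordering. A direct effect is therefore more likely a contributor than the whole explanation.

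We would read the pattern as sugars reducing the effective crowding that the sensor experiences at a given lysate concentration, with sucrose doing more than trehalose. Altered associations among lysate components are a plausible cause, although this would not yet establish better dehydration tolerance.

Our most informative follow-up would be to titrate both sugars to 0.5 M against the sensor in buffer, in Ficoll and in concentrated lysate. We expect little change in buffer, and suppression mainly in lysate would point to changes in the lysate's organization or interactions.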